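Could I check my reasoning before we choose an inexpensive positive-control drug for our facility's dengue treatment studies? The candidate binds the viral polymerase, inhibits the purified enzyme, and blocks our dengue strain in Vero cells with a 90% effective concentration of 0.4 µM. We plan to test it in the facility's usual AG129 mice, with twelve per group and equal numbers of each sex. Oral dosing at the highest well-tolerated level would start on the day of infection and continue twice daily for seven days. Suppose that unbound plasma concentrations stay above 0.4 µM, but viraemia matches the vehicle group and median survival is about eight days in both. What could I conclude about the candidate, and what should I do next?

Would this result simply mean that the candidate does not work in mice? It would show that this regimen fails in this model, but the reason depends on whether the Vero potency applies inside the animal.

Could dosing have been too little or too late? Treatment began on the day of infection, at the highest well-tolerated dose, and the plasma measurement already allows for protein binding. Any serum binding in the Vero assay would make the true unbound potency better than 0.4 µM. Poor absorption and rapid clearance therefore cannot explain the result, although a narrow margin above that concentration might give only modest suppression.

Could the endpoints have hidden a benefit? Late deaths in AG129 mice can reflect brain infection, which a drug excluded from the brain might not prevent. That would not explain unchanged viraemia, provided it was sampled around its peak. Twelve mice per group should also reveal the large effect I want from a positive control.

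Is the missing interferon response responsible? That seems unlikely, because the compound inhibits the enzyme directly and works in Vero cells, which make no type I interferon. Activity against purified enzyme also argues against a need for metabolic activation. Resistance is possible, but I would expect some early suppression before escape.

What else separates the successful assay from the failed one? Vero cells are monkey kidney epithelial cells, whereas dengue in these mice replicates largely in macrophages and dendritic cells. Uptake, efflux, intracellular metabolism and nucleotide pools can all differ. The plasma concentration could thus exceed the Vero threshold without inhibiting the polymerase in the cells producing virus. This is my leading explanation, but it remains an inference.

What would I decide? I would conclude, with high confidence, that the candidate is unsuitable as your positive control, while leaving the polymerase's value as a target unchallenged. Before using more mice, I would compare its dose response in AG129 macrophages and Vero cells, using the same virus stock and measuring cell viability alongside. I expect weaker activity in macrophages, with only moderate confidence, and would require any replacement to pass that comparison.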